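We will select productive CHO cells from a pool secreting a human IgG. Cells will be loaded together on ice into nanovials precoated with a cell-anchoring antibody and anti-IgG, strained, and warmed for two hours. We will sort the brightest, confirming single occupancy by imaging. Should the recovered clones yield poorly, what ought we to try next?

Review: Doublets would be most people's first suspect, but your imaging excludes them.

I would look at the interval when all producers and traps share a fluid. A mobile product can lend its signal to idle neighbours, much as a fluorescent reporter moving between root cells makes the recipients appear to express it. Here, stray antibody could brighten poor producers' nanovials and get them sorted. This occurs with chilled plasma cells, but for CHO cells it needs checking. Compare empty nanovials from the loaded tube with unexposed ones.

If the empties are brighter, borrow the plasma cell procedure. Add unconjugated anti-IgG to the cells before loading, starting at 25 µg/mL, and wash it away before warming. Plasma cells then get only about 30 minutes, since saturation obscures the best secretors. Yours may need longer, so run a time course from that point and stop before the brightest plateau.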